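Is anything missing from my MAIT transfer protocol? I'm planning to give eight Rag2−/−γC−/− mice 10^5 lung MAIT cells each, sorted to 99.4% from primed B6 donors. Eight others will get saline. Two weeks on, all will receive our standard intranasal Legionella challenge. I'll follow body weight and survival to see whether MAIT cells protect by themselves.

Yes. By challenge, conventional T cells will have expanded to almost 10% of your graft. Give both groups intraperitoneal anti-CD4 plus anti-CD8 (0.1 mg of each) on day 2, repeating once on day 5 or 6. This makes the contaminants undetectable. You might expect only double-negative MAIT cells afterwards, but established grafts contain CD4+ and CD8+ ones too, and overall MAIT frequency ends up similar. Pilot it against untreated recipients of the same sort, checking purity and absolute subset counts at two weeks. Once the graft is clean, challenge treated mice and analyse all three subsets.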